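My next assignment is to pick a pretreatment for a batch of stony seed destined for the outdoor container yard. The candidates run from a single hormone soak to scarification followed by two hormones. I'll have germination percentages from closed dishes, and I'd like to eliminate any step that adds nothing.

I should compare the dish winner with the complete treatment in our yard containers, using this very batch, before eliminating anything. With stony seed, steps that look useless or harmful in a dish can be part of the best treatment in watered soil. Whether that applies to this species is something I have to find out. I'll start untreated, soaked, scarified-and-soaked and fully treated groups together in both settings, about 70 seeds apiece, and count for at least two months. Wherever the rankings disagree, I'll go with the containers.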